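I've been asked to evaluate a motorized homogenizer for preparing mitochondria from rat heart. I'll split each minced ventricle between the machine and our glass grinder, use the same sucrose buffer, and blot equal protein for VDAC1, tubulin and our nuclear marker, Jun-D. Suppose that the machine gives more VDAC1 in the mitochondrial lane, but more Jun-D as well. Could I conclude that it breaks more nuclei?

I'd be identifying a material by one label, without knowing what else carries that label in this tissue. When two things share an identifier, the familiar one gets credit for both. I remember this from mouse pancreatic stellate cell preparations, where cells from the organ's surface carry the standard stellate markers and so have their properties attributed to the wrong cell type.

My equivalent would be mitochondrial Jun-D attributed to nuclei. A fraction richer in mitochondria could then give more of both bands, and I might turn down the better instrument for being too rough.

I know that Jun-D and c-Jun occur in the mitochondria of some human cells, including HepG2, even when histone H3 is undetectable. I don't know whether that holds in rat heart, but Jun-D alone leaves my question unresolved. I'll run 20 µg of each fraction from both methods and probe for H3, which tracks chromatin itself, making sure that the nuclear lanes are strong. If the machine adds nuclear debris, its mitochondrial lane should show more H3, and I'll lower the speed. If H3 stays undetectable on a long exposure, I won't count the Jun-D band against it.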